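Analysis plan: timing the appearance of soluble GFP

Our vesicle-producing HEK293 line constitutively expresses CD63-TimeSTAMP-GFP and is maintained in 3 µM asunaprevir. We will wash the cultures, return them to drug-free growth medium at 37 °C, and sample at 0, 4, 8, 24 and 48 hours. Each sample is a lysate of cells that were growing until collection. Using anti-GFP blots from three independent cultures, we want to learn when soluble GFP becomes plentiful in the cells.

The proportion of cleaved TimeSTAMP fusion is effectively fixed once extracellular vesicles have been isolated. Vesicles made in asunaprevir remain almost uncleaved after washing and warming, so anyone needing free cargo in them should produce them without the drug.

Our samples, however, are living cells. They keep making fusion after the medium is changed, and that protein can cleave as the inhibitor clears. An ordinary washout time course is therefore appropriate, and we will proceed as planned.

We will rinse three times with warm medium and keep parallel wells in drug as an uncleaved reference. At each time, cells will be lysed directly in denaturing buffer to stop further cutting. We will load equal total protein and measure both bands within the detector's linear range.

For each culture, we will plot free GFP per unit protein and free/(free + fusion) against time, and report when the free signal levels off, if it does. These curves will describe accumulation, including new synthesis and turnover, and will not be interpreted as a cleavage rate constant.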